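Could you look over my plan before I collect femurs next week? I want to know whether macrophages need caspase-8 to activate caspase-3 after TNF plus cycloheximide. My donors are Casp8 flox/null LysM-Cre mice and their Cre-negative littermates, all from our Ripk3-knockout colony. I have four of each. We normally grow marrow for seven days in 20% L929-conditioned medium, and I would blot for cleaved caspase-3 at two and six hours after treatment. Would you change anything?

Your usual culture should be fine. Flox/null marrow in L929 medium is a concern when necroptosis is intact. There, one excision may strip caspase-8 from early progenitors and kill them, leaving cells that escaped Cre. For that situation I would suggest flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, with a pilot to check deletion, since labs have had mixed results.

Your donors all lack RIPK3, however. Their progenitors cannot die by necroptosis on losing caspase-8, so that selection is absent and the null allele simply leaves Cre less to do.

Grow both groups for seven days in the same batch of L929 medium. Count the cells, check F4/80 and CD11b, and confirm deletion by PCR and immunoblot, as you would for any conditional knockout. Plate equal numbers, include untreated and cycloheximide-only wells, and collect floating as well as attached cells at both times. Treat each mouse as one replicate, and report the result as applying to Ripk3-deficient macrophages.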